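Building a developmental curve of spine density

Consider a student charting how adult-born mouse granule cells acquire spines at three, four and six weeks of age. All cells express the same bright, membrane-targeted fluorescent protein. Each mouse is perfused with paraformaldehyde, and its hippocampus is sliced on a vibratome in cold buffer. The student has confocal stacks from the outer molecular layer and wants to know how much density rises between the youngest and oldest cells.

Images of this kind record dendrites as they stood when fixative reached them through the circulation. The neurons made their own label, and the vibratome merely divided tissue that was already preserved.

That order of events determines how the counts should be read. When immature granule cells are sliced alive, patched and dye-filled before fixation, their spine density can be a little over half that of perfused cells, however bright the label. Retraction of new spines is one possible explanation. The student's cells were fixed before cutting and were never patched, so this concern does not apply, even at the youngest age. Scaling the counts upward would introduce an error.

The ordinary analysis is therefore correct. With the ages concealed, trace several segments per cell in three dimensions, count protrusions by one set of criteria, and divide by segment length. Average within cells and then within mice. Plot those values against cell age, and report the difference between the six-week and three-week means with its confidence interval.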